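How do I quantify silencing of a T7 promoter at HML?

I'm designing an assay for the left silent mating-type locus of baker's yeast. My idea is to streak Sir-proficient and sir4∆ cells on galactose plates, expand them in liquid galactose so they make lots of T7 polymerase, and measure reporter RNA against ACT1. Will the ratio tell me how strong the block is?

Best answer: Your cells would see galactose from the plate onward. At HMR, continuous galactose growth gives roughly 2.5-fold repression, although sampling two hours after induction gives roughly 200-fold. No one knows why, and whether HML shares this gap isn't established, so try both.

Grow the pair in 2% raffinose, add galactose to 2%, and harvest after two hours, checking for strong sir4∆ expression. Divide normalized sir4∆ RNA by the Sir-proficient value. Keep your original scheme only if it matches at equal cell density. Otherwise, induce and report the sampling time.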